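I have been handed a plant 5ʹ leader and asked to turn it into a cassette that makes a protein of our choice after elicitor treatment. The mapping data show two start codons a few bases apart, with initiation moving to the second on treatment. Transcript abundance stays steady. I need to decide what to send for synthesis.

My payload belongs at the second start, with the first out of frame as a decoy. But what keeps resting ribosomes from sliding past the decoy? A frameshift cannot do that, so I should expect background.

I need a strong Kozak context at the decoy, adenine-rich with a purine at −3, and I also need about 15 nucleotides of spacer between the starts. I should not count on either alone. My instinct is to protect induction by leaving the context untouched, yet elicited bypass can persist at a strong start, even without the gene's downstream coding sequence.

So I will retain the entire leader, strengthen the context, add five histidine codons and insert one base, making sure the final gap is not a multiple of three. I will inspect it for new starts and for decoy-frame stops ahead of the payload.

This recipe rests on a single leader with an unknown mechanism. I will therefore blot mock and elicited samples beside versions lacking one or both additions. If mine leaks or responds poorly, I will change the spacer three bases at a time and retune the context.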